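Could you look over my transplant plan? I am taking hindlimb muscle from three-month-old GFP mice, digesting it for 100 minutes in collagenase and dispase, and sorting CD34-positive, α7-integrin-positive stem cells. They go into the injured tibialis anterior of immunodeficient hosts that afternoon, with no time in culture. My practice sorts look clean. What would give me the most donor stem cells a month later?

Change the isolation. Digestion itself switches on the stress kinases p38 and JNK, costing survival and engraftment even without culture. Cooling afterwards is too late.

Block both with 10 µM SB202190 plus 2.5 µM SP600125 during mincing, digestion, red cell lysis, staining, sorting and collection. Use one-tenth of those concentrations for harvest and washes.

Digest for 20 minutes at 37 °C, let the fragments settle, and move the upper phase into ice-cold buffer with full-strength inhibitors. Give the fragments 20 more minutes in fresh digestion solution, then pool and continue.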